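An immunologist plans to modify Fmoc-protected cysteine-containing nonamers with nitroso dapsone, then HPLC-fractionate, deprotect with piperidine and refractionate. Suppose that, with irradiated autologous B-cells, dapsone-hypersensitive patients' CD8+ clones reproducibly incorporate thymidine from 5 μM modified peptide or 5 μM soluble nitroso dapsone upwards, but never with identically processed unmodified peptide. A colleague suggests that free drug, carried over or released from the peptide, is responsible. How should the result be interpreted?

The clones respond to soluble nitroso dapsone, so free drug is a reasonable thing to consider. The question is whether enough could be present. Responses begin at 5 μM for both preparations, so the peptide would have to supply roughly one molecule of free drug per molecule of peptide. Even 1% contamination would give only 0.05 μM, a hundredfold below the concentration at which the soluble compound starts to work.

Carryover on that scale is implausible after two HPLC fractionations, particularly for a reactive nitroso compound. Release in culture would have to be nearly complete, and hydrolysis of the usual sulfinamide adduct yields dapsone rather than regenerating the nitroso metabolite. Partial breakdown should make the peptide markedly less potent than free drug, which is not what is seen. The inactive, identically processed unmodified peptide also excludes the bare sequence and processing reagents as the stimulus.

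The result is best interpreted as recognition of the nitroso dapsone-modified peptide, presented by autologous B-cells, supporting a hapten mechanism for these CD8+ clones.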